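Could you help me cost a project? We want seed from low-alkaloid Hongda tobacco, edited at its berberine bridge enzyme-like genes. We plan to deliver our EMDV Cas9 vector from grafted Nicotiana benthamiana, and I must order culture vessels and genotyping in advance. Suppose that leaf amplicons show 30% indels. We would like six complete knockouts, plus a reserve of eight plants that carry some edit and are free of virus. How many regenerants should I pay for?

Leaf indel frequency overstates the share of edited plants you will regenerate by about twofold. Your 30% would give roughly 15% edited shoots, and fewer complete knockouts. Infection may hamper regeneration, but that is unproven, so don't cut the budget on the hope that antivirals will help.

The simple calculation, 6 ÷ 0.30, gives 20 shoots. Double it to 40 for six plants with any edit, and triple it to 60 for complete knockouts. Your reserve asks for more. About one regenerant in ten is both edited and virus-free, so eight call for about 80 shoots, which can also supply the knockouts.

All of this depends on good leaf editing, so make Hongda the rootstock. It edits efficiently at your genes in that position. With a phytoene desaturase guide, tobacco rootstocks outdo tobacco scions about threefold, although that ratio may not carry over to your guide.

1. In an insect-proof room, wedge-graft N. benthamiana onto Hongda when both are six to eight weeks old.
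2. Give the unions a week at 27°C, 80% humidity and constant light, followed by 25°C with 16 hours of light daily.
3. Apply sap from vector-infected N. benthamiana to two leaves of each healed scion. Allow two weeks for scion symptoms and two more for Hongda.
4. Sequence amplicons from young Hongda leaves with symptoms, and put the real frequency into the calculation.
5. Keep leaf discs for four to six weeks on nonselective Murashige and Skoog medium plus 1 mg/L benzylaminopurine, then root on hormone-free medium.
6. Genotype all copies of the target genes and screen for virus by RT-PCR.
7. Self the edited plants and run both assays on their offspring. Heterozygous and bi-allelic edits pass on, while chimeric ones may not.

Cost the project at 80 regenerants, and finalize the order from your first 20–30 genotypes.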